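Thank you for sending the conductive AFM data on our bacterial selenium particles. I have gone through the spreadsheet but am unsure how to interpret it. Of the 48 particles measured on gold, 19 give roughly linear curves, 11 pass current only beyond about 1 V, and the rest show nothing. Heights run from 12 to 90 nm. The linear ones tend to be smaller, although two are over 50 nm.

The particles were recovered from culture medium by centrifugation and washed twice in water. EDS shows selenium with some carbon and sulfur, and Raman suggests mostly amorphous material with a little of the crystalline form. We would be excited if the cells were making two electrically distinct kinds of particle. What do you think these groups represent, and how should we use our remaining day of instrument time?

I think the groups most likely reflect particle size and contact quality, and they do not yet show two kinds of selenium. Amorphous selenium is a very poor conductor, so the 18 silent particles are unsurprising. The small, linear ones probably reflect the tip touching the gold or current leaking to it. Leakage can mimic conduction at heights up to roughly 20 nm, though only a few nanometres on some setups, so the limit needs checking on this instrument. The threshold curves could reflect injection or breakdown through selenium and its biological coating, which water washing would leave behind.

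The two large, linear particles are well above that range and deserve attention. They could contain the more conductive crystalline form, or simply be aggregates that the tip penetrated.

I would divide the day as follows.

1. Spend an hour checking bare gold and the retracted baseline, and plotting existing conductances against height. Slopes matching gold suggest shorts. If you can prepare them beforehand, also measure silica and gold particles spanning your heights, and interpret selenium only above where silica falls to noise while gold still conducts. Otherwise, treat current below about 20 nm as inconclusive.
2. Use the rest of the morning for about 20 particles of 40 to 70 nm, including those two if you can relocate them. Keep the load at a few nN, sweep ±0.2 V before ±2 V with a current limit, and image before and after.
3. In the afternoon, repeat with a new probe, checking gold regularly. Keep illumination constant, since selenium is photoconductive.
4. Record positions for later Raman at low power, as the laser can crystallise selenium.

If these taller particles, intact and of equal height, keep their distinct behaviour with both probes, your idea merits testing on a second culture. If they swap groups, the contacts are responsible.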